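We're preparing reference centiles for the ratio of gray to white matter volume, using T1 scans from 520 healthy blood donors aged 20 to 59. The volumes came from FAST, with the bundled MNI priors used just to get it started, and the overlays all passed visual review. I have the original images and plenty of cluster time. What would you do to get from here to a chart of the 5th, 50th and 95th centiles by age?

I would resegment first. Merely starting from MNI priors appears to inflate white matter and reduce gray, and both errors lower your ratio. Averaging those outputs into new priors would carry bias forward.

Run FAST without priors on the native, bias-corrected, extracted brains, and screen for systematic mislabeling. Build one template per decade by standardizing gray matter intensity, rigidly aligning to MNI and averaging, then repeating coarse-to-fine nonlinear registration and averaging until the root mean square change settles. Transform the prior-free partial volume maps and average them tissue by tissue.

Register each donor's decade priors to their scan and resegment using `-A` and `-a`, plus `-P` so the priors stay in force through final classification.

Validate against held-out manual labels, particularly in older donors, where evidence is slim. Examine signed volume errors and Dice (twice the intersection over the summed volumes) for both tissues, with your current and prior-free results as baselines. White matter may not beat the prior-free result. Then recompute the ratios and fit your three centiles by quantile regression on age.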